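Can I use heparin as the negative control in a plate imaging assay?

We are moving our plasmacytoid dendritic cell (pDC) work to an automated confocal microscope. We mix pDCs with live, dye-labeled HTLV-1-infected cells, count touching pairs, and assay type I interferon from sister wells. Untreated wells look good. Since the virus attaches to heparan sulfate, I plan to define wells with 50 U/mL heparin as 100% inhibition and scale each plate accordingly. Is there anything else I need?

Best answer: Choose another control, because those wells will probably show more pairs and more interferon than untreated wells. Your scale would then run backward.

Competition requires access to the virions. On intact infected cells, they sit in a surface matrix called viral biofilm, which probably shields them. Heparin's long, charged chains may instead link that matrix to the pDC, whichever instrument you use to watch.

Use the envelope's receptor-binding domain as your inhibition control, and treat heparin as a test condition:

1. Confirm contact dependence. Infected-cell supernatant and cells separated by a 0.4 µm transwell should induce little interferon, while a soluble TLR7 agonist should still work.
2. Give pDCs that agonist with and without heparin to detect changes in their responsiveness.
3. Mix about 20,000 cells of each type in low-adherence wells, with a heparin titration that includes zero. Keep the ratio fixed, and compare within one donor and infected line.
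4. At 4–5 hours, fix gently and identify pDCs by CD123 staining. Score about 8,000 objects, inspecting images to distinguish true conjugates from cells that merely settled nearby.
5. Calculate conjugates / (conjugates + single pDCs + single infected cells).
6. Measure interferon in sister wells at 20–24 hours.
7. Stimulate pDCs with biofilm isolated without heparin, adding heparin only afterward, since its presence during extraction may loosen the matrix. A rise here means that cell pairing is not the whole explanation.
8. Measure transmission separately with reporter T cells. It may show no detectable change even as sensing rises.

More conjugates and more interferon, with a steady agonist response, support an adhesion effect. The evidence for this direction is thin and bridging is inferred, so let your own titration establish the size of the effect.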